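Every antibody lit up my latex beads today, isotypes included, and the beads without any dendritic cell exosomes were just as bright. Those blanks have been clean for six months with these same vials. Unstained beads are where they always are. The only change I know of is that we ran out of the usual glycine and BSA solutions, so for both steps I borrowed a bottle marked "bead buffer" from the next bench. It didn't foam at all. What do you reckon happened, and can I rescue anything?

Your beads almost certainly weren't blocked. BSA solutions foam, so the borrowed bottle was probably protein-free buffer, leaving bare latex to bind every antibody. That explains the bright blanks and isotypes with normal unstained beads. Ask its owner what's in it.

The stained beads aren't worth rescuing, because stripping the antibody would also damage the exosomes, and you can't reliably subtract that background. Any coated beads that haven't seen antibody are probably fine. Give them 100 mM glycine in PBS for 30 minutes, then 1% BSA for an hour at room temperature. Wash twice and stain in PBS with 0.5% BSA.

Before using more sample, treat blank beads with either fresh glycine and BSA or the borrowed buffer, and stain both with one isotype. If only the borrowed-buffer beads light up, you have your answer. Reblock some of today's unstained blanks too, if you have any, since a clean result there tells you the rescue has worked.

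If those stay bright, or everything was stained, coat fresh beads with your remaining exosomes.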